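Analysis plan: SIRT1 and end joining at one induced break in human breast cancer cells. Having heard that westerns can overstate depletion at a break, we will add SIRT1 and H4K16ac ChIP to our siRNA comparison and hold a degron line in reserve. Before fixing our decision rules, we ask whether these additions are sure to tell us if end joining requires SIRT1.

They are not sure to. In such cells, strong bulk knockdown can leave substantial SIRT1 signal at the break, with recruitment reduced or delayed. ChIP reveals that residual recruitment and so guards against a premature negative claim, but it does not itself establish a requirement. A degron is the first thing to try next, and its ability to clear the site has to be measured.

**Measurements.** We will analyze uninduced samples and samples 0, 4, 16, 24 and 48 hours after washout. Each sonicated preparation will supply SIRT1 and acetyl-p53 blots and both ChIPs. We will normalize ChIP to input, define recruitment as a rise over uninduced cells, and compare occupancy and H4K16ac with end joining at every time.

**Decision rule.** Unchanged end joining will be classed as unresolved by default. We will accept it, within assay sensitivity, when non-target cells recruit clearly and knockdown cells show no recruitment throughout. Recruitment at any time after knockdown will trigger the degron experiment, with both ChIP time courses repeated in full.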